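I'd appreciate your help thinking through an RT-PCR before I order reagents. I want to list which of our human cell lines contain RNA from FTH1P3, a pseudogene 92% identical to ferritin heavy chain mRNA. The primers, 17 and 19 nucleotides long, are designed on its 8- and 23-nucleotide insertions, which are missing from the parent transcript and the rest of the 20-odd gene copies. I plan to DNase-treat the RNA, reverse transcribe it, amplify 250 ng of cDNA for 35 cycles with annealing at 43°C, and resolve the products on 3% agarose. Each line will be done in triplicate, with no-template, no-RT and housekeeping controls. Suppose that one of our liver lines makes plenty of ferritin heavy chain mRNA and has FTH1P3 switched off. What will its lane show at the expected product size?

The question is whether abundant ferritin heavy chain cDNA can stand in for the missing pseudogene template. With 92% identity, a low annealing temperature and 35 cycles, that would be likely if the primers sat in shared sequence. What counts, though, is the match at the two primer sites.

The primer on the 8-nucleotide insertion must include about nine or more flanking bases, so it could pair partly with the parent at 43°C, particularly if those shared bases lie at its 3′ end. The 23-nucleotide insertion, however, is long enough to hold the whole of the other primer, which then has no corresponding site in the parent or the other gene copies. Extension from just one primer accumulates linearly and will not give a visible band of defined size. Exponential amplification requires both.

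Genomic DNA does carry FTH1P3 even when the gene is silent, but your DNase treatment addresses that, and the no-RT control would reveal any carryover. Annealing at 43°C is permissive, though not unreasonable for such short primers. It may produce some primer-dimer or faint unrelated products, which would be unlikely to match your amplicon on 3% agarose.

That liver line should show no band at the expected FTH1P3 size, with a positive housekeeping reaction and blank negative controls, and you would correctly list it as negative.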